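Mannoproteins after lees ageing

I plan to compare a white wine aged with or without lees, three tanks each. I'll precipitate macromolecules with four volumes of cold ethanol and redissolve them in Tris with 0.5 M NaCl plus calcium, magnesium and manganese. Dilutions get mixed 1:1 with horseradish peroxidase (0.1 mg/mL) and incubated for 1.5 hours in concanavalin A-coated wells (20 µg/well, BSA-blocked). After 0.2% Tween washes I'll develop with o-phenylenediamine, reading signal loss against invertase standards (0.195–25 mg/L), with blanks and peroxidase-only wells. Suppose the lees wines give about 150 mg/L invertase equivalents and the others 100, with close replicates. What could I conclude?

You could conclude that lees ageing raised the wine's mannoprotein content by about 50 mg/L in invertase equivalents, or roughly 50%. Close agreement among three separate tanks per treatment supports a real effect of the lees.

The assay works by competition. Horseradish peroxidase carries mannose-containing glycans that bind concanavalin A, and mannoproteins compete for those sites, so more mannoprotein means less retained enzyme and less colour. Yeast invertase is itself a heavily mannosylated protein, which makes it a suitable standard.

Ethanol also precipitates proteins with little or no mannose, such as grape chitinases and thaumatin-like proteins, so it is reasonable to ask whether they could stick to the wells and mimic that competition. To explain your result, they would have to obstruct the lectin's sugar-binding sites efficiently and be substantially more abundant in the lees wines. Neither is likely. BSA already occupies the exposed plastic, and 0.5 M NaCl suppresses electrostatic sticking. The samples must also be diluted at least several-fold to fall within the standards, leaving weakly adhering proteins to compete against about 50 mg/L of a specific ligand in the well. Both treatments start with the same grape proteins, so any small background from those would be largely shared. The extra protein fragments released by autolysis are mostly small peptides, which precipitate poorly in ethanol and have little reason to bind the lectin. Yeast walls, by contrast, release mannoproteins that bind it strongly, which readily accounts for an increase of this size.

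Report the dilution-corrected means, about 150 mg/L with lees and 100 mg/L without, with their standard deviations and the tank as the unit of replication. Keep the unit as invertase equivalents, since binding per milligram varies among mannoproteins. The 100 mg/L baseline is unsurprising, because yeast also releases mannoproteins during fermentation.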